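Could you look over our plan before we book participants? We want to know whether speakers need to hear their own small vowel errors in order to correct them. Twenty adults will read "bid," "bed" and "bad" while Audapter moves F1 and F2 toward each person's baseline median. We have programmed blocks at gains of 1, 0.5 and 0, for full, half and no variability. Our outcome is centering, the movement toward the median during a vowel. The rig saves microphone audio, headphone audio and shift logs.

Hold off on fixing those gains until you have measured the headphone audio. The rule heard = median + gain × (produced − median) describes a request. Audapter fulfills it with imperfect formant estimates and filters, whose errors can rival the small deviations you want to remove. Even gain 0 may leave about half.

1. Pilot gains 0 and 1, and run both audio channels through an independent offline tracker. The logs contain only the intended shifts.
2. Average formants over matching windows, using 40–60% of the vowel and, for online correction, 5–30%.
3. Convert each formant with c = 1200 × log2(F / baseline median), using the offline median for that speaker, vowel and window. Each trial's distance is D = sqrt(c1² + c2²).
4. Calculate R = mean heard D / mean produced D for each speaker.
5. Confirm that R is near 1 at gain 1. Inspect the tracks, since offline errors and constant offsets can also inflate R under attenuation.
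6. For your half condition, start near gain 0 and increase it only if R is clearly below 0.5. Gain 0.5 will probably do too little, and your no-variability condition may be unattainable.
7. Decide now to exclude speakers whose R is 1 or more under attenuation, and report R for the full sample.

The estimate of half rests on limited mid-vowel evidence from one implementation. Intermediate gains and the audibility of the remainder are untested, so let your pilot guide the settings.

If centering survives, conclude that the measured reduction did not detectably change it. To claim that hearing errors is unnecessary, you would need negligible heard deviation from early in the vowel.

Finally, examine production in stages of about 15 trials, because block averages can hide growing distance from the median. Use 95% ellipse areas to distinguish spread from drift, as evidence that attenuation widens spread is only suggestive.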